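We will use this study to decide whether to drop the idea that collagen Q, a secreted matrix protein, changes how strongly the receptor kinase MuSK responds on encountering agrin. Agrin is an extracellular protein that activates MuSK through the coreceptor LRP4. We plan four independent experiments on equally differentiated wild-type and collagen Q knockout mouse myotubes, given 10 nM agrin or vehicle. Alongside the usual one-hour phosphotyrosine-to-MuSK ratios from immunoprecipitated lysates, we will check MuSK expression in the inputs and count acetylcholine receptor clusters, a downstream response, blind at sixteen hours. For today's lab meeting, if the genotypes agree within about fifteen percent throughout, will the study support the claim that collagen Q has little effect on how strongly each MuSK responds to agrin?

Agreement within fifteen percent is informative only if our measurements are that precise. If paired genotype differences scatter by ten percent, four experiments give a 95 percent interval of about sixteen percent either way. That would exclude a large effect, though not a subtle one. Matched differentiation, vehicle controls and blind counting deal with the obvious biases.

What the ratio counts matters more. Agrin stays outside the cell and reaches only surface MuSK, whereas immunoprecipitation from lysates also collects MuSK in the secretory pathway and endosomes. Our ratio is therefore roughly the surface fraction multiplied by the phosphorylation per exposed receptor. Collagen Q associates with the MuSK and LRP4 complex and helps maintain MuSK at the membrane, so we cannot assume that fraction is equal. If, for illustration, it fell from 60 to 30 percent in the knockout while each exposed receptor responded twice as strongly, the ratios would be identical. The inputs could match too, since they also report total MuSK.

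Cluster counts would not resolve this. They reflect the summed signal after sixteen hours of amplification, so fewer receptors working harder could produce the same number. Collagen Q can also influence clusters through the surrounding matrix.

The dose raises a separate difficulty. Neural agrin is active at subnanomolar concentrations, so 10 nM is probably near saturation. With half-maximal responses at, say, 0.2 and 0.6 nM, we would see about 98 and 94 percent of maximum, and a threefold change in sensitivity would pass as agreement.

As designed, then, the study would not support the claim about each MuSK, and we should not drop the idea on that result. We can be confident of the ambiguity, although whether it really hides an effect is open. We need to count the exposed receptors, but at what moment? Activated receptor kinases are often taken into the cell, so after an hour of agrin the surface may have lost some of the very molecules that responded, perhaps unequally between genotypes. The denominator we want is the pool available when agrin arrives, which means labeling cells that have not been stimulated.

For the meeting, I would propose adding parallel unstimulated dishes to each experiment, labeling them with membrane-impermeable biotin and blotting the captured proteins for MuSK. We would report phosphorylation both overall and divided by surface MuSK, each relative to wild type, adjusting for total MuSK if the inputs differ. We should confirm that a cytosolic protein is not captured, and include a subsaturating agrin dose. The corrected value is only an index, since it assumes that phosphorylation scales with the starting pool, but tight agreement at both doses would be reasonable grounds for setting the idea aside.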